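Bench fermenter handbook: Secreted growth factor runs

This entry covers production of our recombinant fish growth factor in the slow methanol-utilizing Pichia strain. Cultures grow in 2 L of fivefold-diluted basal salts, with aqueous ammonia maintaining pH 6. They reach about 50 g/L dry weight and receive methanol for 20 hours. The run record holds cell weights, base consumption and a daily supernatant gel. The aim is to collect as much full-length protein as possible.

1. Add 10 g ammonium chloride to the 2 L batch (5 g/L). Diluted salts take up little ammonia during neutralization, leaving a small nitrogen reserve.
2. Titrate with ammonia afterward, then inoculate. The controller maintains pH but cannot detect an ammonium shortage.
3. Never postpone the addition until a gel looks bad. Unsupplemented cultures can lose their whole product to proteolysis between daily checks, irreversibly.
4. For new constructs, take samples every three hours for ammonium assays and reducing gels, because this dose rests on experience with few proteins.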